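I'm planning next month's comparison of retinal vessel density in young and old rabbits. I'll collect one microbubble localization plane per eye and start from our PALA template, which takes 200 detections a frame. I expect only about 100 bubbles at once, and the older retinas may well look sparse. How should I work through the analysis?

I could mistake a processing loss for aging. PALA's cap of 200 can erase rabbit retinal vessels even when I expect fewer bubbles than that. I'll rerun the same frames with only the cap removed, log the counts, and compare retina with vitreous. Coherent vessels emerging above that background mean the cap hid them. Continued absence sends me to filters, plane, sensitivity and perfusion.

Uncapped PALA is too noisy for density estimates. I'll measure both age groups with a complete, low-background eye pipeline that resolves the retina, copied whole.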